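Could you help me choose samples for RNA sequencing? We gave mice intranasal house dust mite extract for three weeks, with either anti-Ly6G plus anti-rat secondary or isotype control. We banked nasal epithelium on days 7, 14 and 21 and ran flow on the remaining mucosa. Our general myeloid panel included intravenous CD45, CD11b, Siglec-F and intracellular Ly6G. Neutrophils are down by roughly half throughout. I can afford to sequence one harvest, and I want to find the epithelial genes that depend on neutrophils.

Recount your neutrophils as Siglec-F+ and Siglec-F− cells at all three harvests before choosing. Over weeks, this regimen can hold down the positive subset while reducing the negative one erratically. Your steady halving could therefore represent a different loss each week, and that loss determines what your gene list means.

Gate live, single, intravenous-label-negative leukocytes that carry CD11b and intracellular Ly6G, then divide them using a Siglec-F fluorescence-minus-one control. Recover any Ly6G+ events you discarded as eosinophils. For each subset and day, tabulate percentages and absolute counts beside the totals. Calculate depletion as 100 × (1 − mean treated count / mean same-day isotype count), with a confidence interval.

If both subsets fell well at one harvest, sequence that one. If only Siglec-F+ cells fell, expression changes will implicate them without proving them solely responsible, since the antibody targets both. Unchanged genes could still depend on the survivors.

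Evidence for this imbalance is limited and differs between labs, so let your own recount decide.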